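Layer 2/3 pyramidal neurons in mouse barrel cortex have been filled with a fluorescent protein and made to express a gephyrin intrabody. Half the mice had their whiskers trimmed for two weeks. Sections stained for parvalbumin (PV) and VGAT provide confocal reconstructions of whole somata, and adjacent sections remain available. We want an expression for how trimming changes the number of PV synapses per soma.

Suppose a soma has N synapses, and a fraction p shows gephyrin. Requiring gephyrin counts pN, so the trimmed-to-control ratio equals the true ratio multiplied by p(trimmed)/p(control). Expect p around two-thirds to four-fifths, with larger boutons favoured. Because trimming could change p, no fixed correction recovers N. Counting every touch instead adds bystanders, and over half of appositions may lack intrabody signal. Therefore, estimate N from PV/VGAT boutons with GABA-A α1 facing the soma, and measure p afterwards. Laboratories disagree about p, so verify some gephyrin-negative contacts by serial electron microscopy.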